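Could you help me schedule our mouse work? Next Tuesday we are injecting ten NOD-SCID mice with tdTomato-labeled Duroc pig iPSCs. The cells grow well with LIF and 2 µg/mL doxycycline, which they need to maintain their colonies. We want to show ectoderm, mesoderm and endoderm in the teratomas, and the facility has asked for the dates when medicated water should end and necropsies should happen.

Give the facility a size trigger, because fixed dates could leave you with little tissue. Even large grafts can stay doxycycline-dependent and halve in width within a week without it.

Request 2 mg/mL water from Tuesday until each tumor gets near 10 mm, welfare permitting, and pencil in seven weeks. Schedule necropsy seven days after that mouse's bottle change, since all three lineages can be stainable by then.

These estimates are thinly supported, so check sizes daily after the change and collect early at 5 mm or upon halving.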